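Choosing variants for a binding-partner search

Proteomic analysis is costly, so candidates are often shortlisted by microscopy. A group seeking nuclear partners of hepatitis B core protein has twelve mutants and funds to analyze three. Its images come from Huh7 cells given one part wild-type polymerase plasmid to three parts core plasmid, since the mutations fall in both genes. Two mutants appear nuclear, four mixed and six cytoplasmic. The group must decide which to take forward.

Picking the three highest nuclear scores seems sensible, but this much polymerase can draw core toward the cytoplasm and exclude good candidates. Repeat the imaging before ranking, with polymerase plasmid at less than a fifth of the core plasmid mass, such as 125 ng to 1,000 ng. The size of the bias is unknown, so include polymerase-free wells.

Rank mutants by their gain over wild type at equal dose and time, with the same antibody, once blots show similar expression. Measure that baseline yourself, since early or weakly expressed wild-type core can also occupy nuclei.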